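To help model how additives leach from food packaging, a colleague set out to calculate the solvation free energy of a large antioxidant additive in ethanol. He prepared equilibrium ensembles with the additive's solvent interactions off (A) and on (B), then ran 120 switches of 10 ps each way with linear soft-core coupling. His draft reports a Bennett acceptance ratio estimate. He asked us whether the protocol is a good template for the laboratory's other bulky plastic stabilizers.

Linear soft-core coupling is the standard choice, but it advances whether or not the solvent has moved aside. Over 10 ps, ethanol can remain within the emerging additive until rising repulsion drives it out abruptly. The resulting dissipation makes an estimate from limited switches noisy and potentially biased.

We recommend making the coupling respond to that delay through enveloping distribution sampling:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))], with β = 1/kT.

Provided s is below zero, this steers the gap ΔU = U_B − U_A toward E. Sliding E between the typical end-state gaps means that configurations still holding solvent feel extra repulsion and form their cavity sooner.

He should preserve the softened Lennard-Jones and electrostatic terms, and use those same definitions to obtain the average μ and standard deviation σ of ΔU in each ensemble. If singular overlaps dominate, he must resolve that before going on. The two key settings then follow for each additive:

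E(λ) = (1−λ)μ_A + λμ_B

s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B)

He can begin at α = −10 and refine it by minimizing dissipation in small batches. Production runs should change λ linearly in both directions and record the whole energy change at each increment, including the offset's share. After Bennett analysis, he must add E(1) to the A-to-B figure, because the final state was shifted by that amount.

The approach has support in water with a single force field, so its value in ethanol needs checking. Half the sum of the mean forward and backward work should fall below that of his existing runs. Plots of ΔU and nearest additive–solvent distance against λ should also show the two directions drawing together. Ethanol rearranges more slowly than water, and if the forward and negated reverse work distributions scarcely meet, he will still need slower switches.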